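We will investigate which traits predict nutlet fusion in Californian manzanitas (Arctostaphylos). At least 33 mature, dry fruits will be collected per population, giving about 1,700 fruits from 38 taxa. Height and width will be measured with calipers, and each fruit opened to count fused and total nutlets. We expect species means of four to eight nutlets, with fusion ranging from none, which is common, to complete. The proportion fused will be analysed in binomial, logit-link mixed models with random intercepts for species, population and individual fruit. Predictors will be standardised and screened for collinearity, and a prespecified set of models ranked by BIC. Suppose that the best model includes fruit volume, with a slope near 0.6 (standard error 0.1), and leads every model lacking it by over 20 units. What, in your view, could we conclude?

If this result proved wrong despite clean collinearity checks and a decisive ranking, the fault would probably lie in an assumption shared by all the candidate models, since BIC cannot expose that.

One candidate is the distribution of fusion. Nutlets fuse to one another, so they are not independent trials, and wholly unfused fruits are common. However, species and population intercepts absorb consistently unfused groups, while the fruit-level intercept absorbs much of the remaining clustering. The fit may be imperfect, but the slope is six standard errors from zero. Its standard error would have to triple to lose conventional significance, and roughly double to erase the BIC advantage. Such a large error is unlikely after variation has been modelled at all three levels. Simulating the numbers of unfused and fully fused fruits from the fitted model would check this.

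A second candidate is the level at which the association arises. Species intercepts prevent 1,700 fruits from being treated as independent evidence about 38 taxa, but do not account for shared ancestry. If a few related, large-fruited taxa with solid stones supplied most of the signal, the evidence for repeated evolutionary association would be weaker than it appears. The single slope also blends within-species and between-species relationships. This limits an evolutionary interpretation, but would not remove the predictive association among the sampled plants. Separating species mean volume from within-species deviations would show where it lies.

The supported conclusion is that larger fruits tend to have a greater proportion of fused nutlets in these manzanitas, and that volume is a strongly supported predictor among those considered. With other predictors and random effects held constant, one standard deviation of volume multiplies the odds of fusion by about 1.8, with a 95% interval of roughly 1.5–2.2. This does not establish that size causes fusion or that fusion is adaptive.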